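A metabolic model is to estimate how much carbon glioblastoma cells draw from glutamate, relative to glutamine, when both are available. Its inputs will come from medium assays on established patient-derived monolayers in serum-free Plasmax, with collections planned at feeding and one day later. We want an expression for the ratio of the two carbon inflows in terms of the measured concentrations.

Both molecules contain five carbons, so the ratio is R = q(glutamate)/q(glutamine), where q is net uptake per unit protein. For volume V and protein P, consumption lasting τ hours lowers concentration by qPτ/V. Dividing that loss over a whole day therefore yields an apparent rate of qτ/24.

These cultures deplete their approximately 100 µM glutamate in about 3 hours. If glutamine lasts all day, R consequently comes out at about an eighth of its proper value, or less.

Clearance is not the same in every laboratory, so establish τ locally. Sample at 0, 1, 3 and 24 hours under the intended conditions, with equally coated cell-free controls. A steady decline with ample glutamate remaining justifies the endpoint, while a plateau or later depletion needs extra points.

If the cells exhaust it quickly, take several readings inside 3 hours, a schedule grounded in routine use rather than tested against endpoints. From the initial linear portion, comfortably above detection, calculate q = (culture loss rate − control loss rate) × V/P, and use that as the numerator of R.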